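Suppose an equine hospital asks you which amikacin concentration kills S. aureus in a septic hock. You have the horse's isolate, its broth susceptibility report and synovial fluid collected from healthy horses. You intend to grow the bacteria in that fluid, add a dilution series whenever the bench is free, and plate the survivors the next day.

Dosing at your convenience leaves aggregate size to chance, and size may affect killing. Infected joints can hold microscopic aggregates or visible clumps, so choose your size and dose when it appears. From 10^5 CFU/ml, shaken at 37°C and 200 rpm, expect 5–30 µm aggregates around 6 hours and visible clumps around 9. Those are guides from bovine fluid, and laboratories disagree, so first image your equine cultures before, at and after 6 hours. Then challenge both sizes with amikacin before you advise the hospital.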